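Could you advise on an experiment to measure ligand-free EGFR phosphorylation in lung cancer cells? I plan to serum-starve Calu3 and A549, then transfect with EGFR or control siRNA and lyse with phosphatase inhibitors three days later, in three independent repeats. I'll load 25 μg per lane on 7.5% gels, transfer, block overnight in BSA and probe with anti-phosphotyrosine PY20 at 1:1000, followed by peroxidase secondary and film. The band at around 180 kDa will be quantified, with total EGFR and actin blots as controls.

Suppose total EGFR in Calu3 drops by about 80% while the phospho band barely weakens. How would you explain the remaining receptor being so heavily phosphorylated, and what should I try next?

PY20 detects phosphotyrosine on many proteins, so a lysate band near 180 kDa includes everything phosphorylated at that size. Calu3 is HER2-amplified, and constitutively active HER2 runs at about 185 kDa, with HER3 nearby.

The remaining EGFR is therefore probably not heavily phosphorylated. It would need roughly five times more phosphate per receptor to maintain the signal, whereas a band consisting mostly of HER2 would naturally survive EGFR knockdown.

Next, immunoprecipitate EGFR and HER2 separately from lysates that have been denatured and diluted to break up heterodimers. Blot each for phosphotyrosine and total receptor, using unsaturated exposures. If HER2 siRNA also removes most of the original band, that would support HER2 as its main source.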